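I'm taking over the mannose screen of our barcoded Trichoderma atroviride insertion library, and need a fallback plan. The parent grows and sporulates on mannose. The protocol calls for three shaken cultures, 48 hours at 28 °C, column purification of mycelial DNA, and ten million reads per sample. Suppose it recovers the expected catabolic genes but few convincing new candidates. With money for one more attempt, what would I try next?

Before buying more of anything, I should think about how this population grows. Its members enlarge and join up, without ever splitting into individuals that can be stirred back together. In any system like that, accidents of establishment may outweigh modest differences in ability. The variation is then in the sample itself, before I measure it.

Here, a germling that happens to flourish probably fills a large piece of mycelium with its barcode. Replicate scores from liquid correlate at around 0.1 in this species, even when known pathway genes show up. I might conclude that there was nothing more to find when the assay simply couldn't resolve it. More reads, more flasks or a larger inoculum might help, but none is a tested cure.

I'd spend the money on agar cultures and sequence their new conidia, aiming for a correlation near 0.6. In fact, I should pilot that format first, since support for it is limited but better than for flasks. I'll revive the library on rich agar supplemented with amino acids, nucleobases and vitamins, then divide fresh conidia among a reference, 1% mannose plates and 1% glucose plates. At about 84 hours, I'll collect and mix the spores from each replicate. Candidates must be depleted against both the reference and glucose, so that I don't mistake a general sporulation defect for a mannose defect.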